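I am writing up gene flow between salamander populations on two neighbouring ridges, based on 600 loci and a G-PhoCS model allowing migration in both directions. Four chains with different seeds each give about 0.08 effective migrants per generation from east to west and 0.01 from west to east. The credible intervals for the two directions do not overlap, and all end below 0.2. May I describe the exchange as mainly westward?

Your intervals all lie far below one migrant per generation. G-PhoCS estimates can change size and reverse between runs when Nm rises above about 1, probably because the populations approach panmixia and lose the record of who moved where. Your salamanders are well short of that, and your four chains agree. Go ahead and describe low, mainly westward gene flow under the fitted model. Give both directional estimates with their credible intervals, list the results for each chain, and state that Nm was calculated as M times the recipient's θ, divided by four.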